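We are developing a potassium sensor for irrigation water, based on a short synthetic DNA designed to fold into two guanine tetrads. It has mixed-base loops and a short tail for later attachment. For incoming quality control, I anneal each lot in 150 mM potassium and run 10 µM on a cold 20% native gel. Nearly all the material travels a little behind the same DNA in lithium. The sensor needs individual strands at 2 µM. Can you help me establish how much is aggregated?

Possibly very little is, and measuring the band's intensity will not tell you. A single strand with two tetrads can migrate behind unfolded DNA purely because of how its loops are arranged. Multimers travel there too, so rejecting slow material could mean discarding good lots. Characterise one lot thoroughly first.

Begin by storing the annealed DNA cold for around two weeks and repeating the gel. Keep the lithium lane, but allow for it running a little ahead of where unfolded DNA would be in potassium.

Then ramp the temperature up and down at 0.2°C per minute near 10 µM, recording absorbance at 295 nm. A gap between the traces points to multistranded material. Coincident traces are encouraging, though insufficient alone.

Next, request an imino proton spectrum. A two-tetrad monomer has eight resonances, including several above 12.0 ppm. Multimer resonances cluster below 11.7 ppm, with about two exceptions at most. Ask for the shifts, since symmetric dimers also produce eight. Have the sample transferred into D2O and measured immediately and the following day. The monomer's signals go at once, while buried tetrads in multimers preserve some.

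Also request spectra with tenfold less DNA and, separately, tenfold less potassium. Resonances that become relatively stronger come from monomers. Take particular care in applying this to your product. The dimer-to-monomer ratio equals the association constant multiplied by the free monomer concentration, so substantial association at 400 µM can be irrelevant at 2 µM.

Finally, record circular dichroism. A shallow 265 nm trough with slow migration suggests an anticlockwise chair, although confirming that takes two-dimensional NMR.

These criteria derive from tailless DNA with thymidine loops of one to four nucleotides, and the slow chair is thinly documented. Your tail or pairing between loop bases could alter the fold, so require agreement among the measurements. Record strand number together with DNA and potassium concentrations, and leave it open if they conflict.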